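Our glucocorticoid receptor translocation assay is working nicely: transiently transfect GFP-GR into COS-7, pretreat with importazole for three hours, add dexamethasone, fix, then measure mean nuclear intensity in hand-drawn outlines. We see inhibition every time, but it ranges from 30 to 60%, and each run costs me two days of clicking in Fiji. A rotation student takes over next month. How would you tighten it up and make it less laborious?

I'd switch to a nuclear/cytoplasmic ratio and let CellProfiler draw the outlines. Mean nuclear intensity depends on how much GFP-GR each cell expresses, so transfection differences are probably contributing to your spread. Importazole may also lower the amount of a transiently expressed protein within three hours, which your current readout would count as inhibition. The ratio cancels a uniform drop. This doesn't happen with every protein or cell line, so check GFP-GR in whole lysates with and without the drug.

Add Hoechst after fixation if you don't already, and segment nuclei on that channel. Shrink each mask by two pixels for the nuclear measurement, and use a ring about 2 µm wide, just clear of the nucleus, for cytoplasm. Subtract background before dividing. Exclude untransfected, saturated, multinucleate and very bright cells by fixed rules, and save outline overlays for a quick visual check. A Fiji macro with StarDist is a good alternative if nuclei often touch.

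Try this first on old runs, if they have a nuclear stain. If the spread narrows, analysis was much of the problem. Once it is set up, expect under an hour of hands-on analysis per run.

At the bench, standardize seeding density, DNA amount and expression time, and use charcoal-stripped serum overnight to keep baseline GR cytoplasmic. Use single-use importazole aliquots, keep the drug present during stimulation, and match DMSO throughout. Time the dexamethasone exactly, for example 100 nM for 30 minutes, staggering additions and fixation. Importazole slows import, so treated cells can catch up if fixation runs late.

Include unstimulated and dexamethasone-only wells every time, and express inhibition relative to the window between them. Choose fields in the Hoechst channel, hold exposure constant, and collect at least 100 cells per condition. Take the median for each condition and treat each independent run as one replicate. If it still varies too much, a stable, low-expressing line is the next investment.

For the handover, give the student a one-page protocol, the saved pipeline and an example dataset with expected results, then do one run side by side.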